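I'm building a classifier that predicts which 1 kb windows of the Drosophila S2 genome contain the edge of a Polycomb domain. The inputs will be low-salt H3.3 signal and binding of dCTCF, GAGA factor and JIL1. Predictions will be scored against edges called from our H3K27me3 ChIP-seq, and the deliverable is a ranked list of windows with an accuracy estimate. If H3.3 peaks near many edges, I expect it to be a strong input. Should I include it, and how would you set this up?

Include H3.3 as it is, and judge it by how much it improves predictions on held-out data.

The time to be careful with this signal is when someone reads it as nucleosome turnover. In S2 cells, average low-salt H3.3 peaks at dCTCF-bound H3K27me3 boundaries, and at several other boundary classes, where metabolic labeling of new histones dips. At GAGA factor sites the two rise together. A claim about turnover would therefore call for S2 labeling data with nucleosome density alongside. Your model, however, predicts position and is scored against H3K27me3. A peak that helps locate an edge is useful whatever the rate of exchange beneath it.

1. Label each window as edge or non-edge from the H3K27me3 calls, and fix those labels before fitting. Keep H3K27me3 itself out of the inputs, since it supplies the answers.

2. Summarize H3.3 and each protein's binding in every window and its immediate neighbors. The average H3.3 peak lies slightly to the active side of an edge, so it may fall in the adjacent window.

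3. Hold out whole chromosome arms for testing. Nearby windows share signal, and splitting them at random would flatter the model.

4. Fit a simple model, such as regularized logistic regression, doing all scaling and tuning within the training arms.

5. Score the held-out windows by precision and recall. Edges are rare, so a model that never predicted one would still have high overall accuracy.

6. Refit without H3.3 on the same splits. The difference in performance tells you what it adds to the three protein tracks.

7. Rank the windows by their held-out predictions, and list the feature as "low-salt H3.3 enrichment" in your methods.

You need no labeling experiment for this deliverable. Train on the tracks you have, and keep H3.3 in the final model if it improves the held-out score.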